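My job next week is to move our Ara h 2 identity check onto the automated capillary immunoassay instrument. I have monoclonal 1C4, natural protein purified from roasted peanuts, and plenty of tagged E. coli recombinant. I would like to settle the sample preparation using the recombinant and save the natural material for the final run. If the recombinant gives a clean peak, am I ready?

No, that would only tell me the reagents work. On conventional Western blots, 1C4 sees this recombinant without reduction but misses the roasted-peanut protein until it is reduced. Optimizing on the recombinant alone could leave me calling good material negative.

I can't assume capillaries behave like membranes, so I need the natural protein in the setup run. I'll load equal amounts with and without DTT in separate capillaries. If only the DTT sample gives a peak, the other is a false negative, and I'll write reduction into our procedure.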